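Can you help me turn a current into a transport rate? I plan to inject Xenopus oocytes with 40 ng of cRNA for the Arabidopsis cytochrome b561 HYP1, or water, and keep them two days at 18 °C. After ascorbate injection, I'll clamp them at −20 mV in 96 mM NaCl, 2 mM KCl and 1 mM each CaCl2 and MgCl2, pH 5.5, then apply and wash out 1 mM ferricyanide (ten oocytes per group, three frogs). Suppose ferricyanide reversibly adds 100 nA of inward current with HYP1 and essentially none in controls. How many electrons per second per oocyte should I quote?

I'll follow an electron from the injected ascorbate. It passes to the cytoplasmic side of HYP1, crosses the membrane through the hemes, and reduces one ferricyanide to ferrocyanide outside. A negative charge moving out registers as inward current, so the sign is right, and each electron contributes one elementary charge. Ascorbate can ultimately give two electrons, but that changes the ascorbate consumed and leaves the conversion from current alone.

Could something run out? A current of 100 nA is about 1 pmol of electrons per second. Assuming millimolar ascorbate in roughly a microlitre, I have nanomoles of donor, enough for many minutes at least, and 1 mM ferricyanide in the bath is ample. Electrons could also go to oxygen, but any such flow before the addition sits in the baseline, so my number describes the ferricyanide-evoked part.

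My main worry is that the clamp counts every charge, and at pH 5.5 protons have a strong inward driving force. Yet the gradient is there before ferricyanide arrives, and the water-injected oocytes exclude a direct effect of ferricyanide or its counterions on native channels. I would need an ion flux of tens of nanoamps that depends on both HYP1 and the acceptor. The protons released by ascorbate oxidation stay in the cytoplasm, at roughly a micromolar per second against millimolar buffering, and ferrocyanide takes up very few at this pH. Chloride, the main native conductance, is near its reversal potential at −20 mV. Coupled ion movement isn't strictly excluded, but I see no reason to expect much from a cytochrome b561 responding reversibly to an impermeant acceptor.

I would therefore divide 1.0 × 10⁻⁷ C/s by 1.602 × 10⁻¹⁹ C and quote about 6 × 10¹¹ electrons per second per oocyte, or 1.0 pmol/s, at −20 mV, pH 5.5 and 1 mM ferricyanide, taking one net charge per electron.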